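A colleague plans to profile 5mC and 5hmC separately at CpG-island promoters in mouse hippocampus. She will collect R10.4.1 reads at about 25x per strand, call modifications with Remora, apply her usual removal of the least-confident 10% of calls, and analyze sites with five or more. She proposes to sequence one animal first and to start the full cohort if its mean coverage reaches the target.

The pilot is sensible, but its acceptance test should change. In mouse, as in human, confidence filtering removes island and promoter calls disproportionately, so a satisfactory mean can conceal missing targets. The amount with her model and depth needs measuring.

She should hold one threshold across the genome and tabulate total and passing calls per site, with strands handled as in her final analysis. For each genomic context, she should count sites that filtering takes below five, reporting those already short separately. She should also flag survivors that lose more than the genome-wide fraction, and base power on passing calls in her promoters.

Heavy losses would normally favor Rockfish, which keeps every call. However, it cannot separate 5mC from 5hmC, so she should stay with Remora.

If few targets are lost or flagged, she can start the cohort and report the loss. If many are, more sequencing is worth trying where raw depth is near five, although it may not rescue them. Any looser filter needs validating against bisulfite data first, which checks only the two marks combined. Hold the cohort until the pilot is counted.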